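When does one observed thing stand for several? Neuroscientists group neurons by response to estimate how many task variables are represented. The best-scoring solution tends to contain too few, probably in part because related variables produce groups too close to tell apart.

Recordings from hyperexcitable fly synapses pose a similar puzzle. Each spontaneous voltage pulse is supposed to represent one vesicle, yet probably includes several, exaggerating the unit's size. These cases share no mechanism, only the error of treating an unresolved group as an individual.

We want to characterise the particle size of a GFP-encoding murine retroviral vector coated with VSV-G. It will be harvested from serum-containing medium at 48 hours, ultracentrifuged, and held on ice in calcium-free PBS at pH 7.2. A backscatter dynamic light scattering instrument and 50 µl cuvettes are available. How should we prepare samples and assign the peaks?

Assigning a peak to virions presumes that they move independently. Any that travel together will be sized together, just as the vesicles are summed and the neural groups merged. We would overstate the diameter or dismiss real vector as contamination. Here, though, the solution itself may let us undo the grouping.

Lentiviral vectors bearing the same envelope protein self-aggregate near 400–500 nm in neutral, calcium-free buffer when serum is scarce, probably through envelope glycans. More serum per virion disperses them. For our murine vector this is a suspicion, to be tested as follows.

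1. Measure unfiltered vector, buffer and processed mock harvest with fixed attenuation and position.
2. Titrate serum up to 10% into undiluted and tenfold-diluted vector, below pH 7.4, with matching blanks.
3. If similar clusters are present, the large peak should shrink as serum per virion rises, and more capsid protein should pass a 0.2 µm filter.
4. If both changes occur, assign that peak to aggregates, and report every size with its serum-to-virus ratio.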